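A haematologist would naturally assume that an analyser which recognises neutrophils in blood will recognise them after gentle isolation. But some machines identify them by an enzyme, myeloperoxidase, and isolation makes them release it. Some now stain so faintly that they're called monocytes.

A virologist might equally trust a fluorescent virus to light up every infected cell. Yet when infection fuses and kills cells, they go dark, even while still attached. The most advanced infections get scored as none at all. In each case, the cells have outlasted the signal that identifies them.

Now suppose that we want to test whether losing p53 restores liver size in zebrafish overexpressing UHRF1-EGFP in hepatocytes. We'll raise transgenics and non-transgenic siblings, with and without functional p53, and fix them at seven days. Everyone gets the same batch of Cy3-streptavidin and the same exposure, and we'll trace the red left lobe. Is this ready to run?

Ask yourselves what makes that lobe red. It's biotin within the hepatocytes, our counterpart of the enzyme and the viral fluorescence, and we're stressing those hepatocytes with UHRF1. As it happens, these livers stain at five days and stop by seven, probably because they lose specialised functions. Siblings go on staining. We would overstate the size defect, and if p53 loss preserved staining, we could mistake that for restored growth.

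So identical staining doesn't buy comparable areas, and the plan needs changing. The virologist can fix earlier, but our question concerns day seven. Fortunately, EGFP is still visible then. Add five-day transgenics of both p53 genotypes, and trace their livers once in green and independently in red. If any discrepancy is small beside the rescue we hope to detect, use EGFP for every transgenic and streptavidin for siblings, verifying some seven-day outlines against anatomy.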